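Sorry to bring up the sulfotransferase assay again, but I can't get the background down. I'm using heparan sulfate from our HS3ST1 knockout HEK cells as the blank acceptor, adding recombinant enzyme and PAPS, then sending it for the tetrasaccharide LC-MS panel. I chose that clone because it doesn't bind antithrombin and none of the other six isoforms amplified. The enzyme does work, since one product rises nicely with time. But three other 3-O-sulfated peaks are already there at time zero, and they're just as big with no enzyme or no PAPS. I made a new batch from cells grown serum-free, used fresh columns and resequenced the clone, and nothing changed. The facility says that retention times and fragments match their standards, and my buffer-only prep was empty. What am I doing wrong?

Your assay is probably fine, and the acceptor really is 3-O-sulfated. Both checks you used to choose the clone can miss the same material. Antithrombin recognizes only certain 3-O-sulfated motifs, and negative PCR doesn't exclude other isoforms, since primers can fail and little transcript may be needed. HS3ST3A1 and HS3ST3B1 are candidates, but the source is uncertain.

If you only need activity, keep your material and quantify the rising product against time zero, using the three constant peaks as internal references. For a true blank, I'd switch to a defined synthetic acceptor. Heparan sulfate from CHO-K1 cells is another option, but it also needs checking by LC-MS of an untreated digest first.

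To look for the source, retest your primers on positive-control cDNA and include DNase-treated RNA without reverse transcriptase. If you need a HEK blank, try deleting both HS3ST3 genes, and use LC-MS to see whether the three peaks disappear.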